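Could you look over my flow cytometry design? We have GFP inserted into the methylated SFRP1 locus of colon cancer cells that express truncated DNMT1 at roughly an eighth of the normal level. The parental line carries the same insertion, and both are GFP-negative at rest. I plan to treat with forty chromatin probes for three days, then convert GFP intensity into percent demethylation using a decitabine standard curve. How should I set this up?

Drop the conversion, because GFP in this line can rise substantially without any demethylation. DNMT1 helps recruit repressors such as EZH2 and HDAC1/2, and a scarce, truncated version may keep the promoter methylated while doing that second job badly. Your curve would assign methylation losses to probes that cause none.

1. Check which interaction regions your allele lacks, and confirm protein abundance by western blot. Being GFP-negative at rest does not show that repression is secure.

2. Write separate predictions for fluorescence and methylation. EZH2, EED and class I HDAC inhibitors may each give around tenfold induction or more with unchanged methylation. Decitabine should induce more strongly and demethylate. Parental cells should respond only weakly to the histone-directed probes.

3. Run single-agent dose series of decitabine, tazemetostat and mocetinostat in both lines for 72 hours. Center tazemetostat on 1 µM and mocetinostat on 300 nM. Gate on live single cells, and divide treated GFP intensity by vehicle intensity within each line. Autofluorescence can compress these ratios.

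4. Bisulfite-sequence the SFRP1 promoter for every hit and for vehicle. This is the step that matters most, since it decides whether you can say "demethylation" at all. Bright cells with unchanged methylation point to chromatin-mediated derepression.

5. Support that reading with qPCR of several other methylated genes and promoter ChIP. Look for H3K27me3 loss after EZH2 inhibition and H3K27ac gain after HDAC inhibition, each more pronounced in the mutant.

6. If you want only demethylating probes, consider counterscreening in a UHRF1-hypomorphic reporter line, where histone-directed drugs tend to do much less.

This behavior is known from one truncated allele in one cell background, and its size varies by locus, so rely on your own calibration. The recruitment explanation is still a hypothesis. You could test it by restoring full-length DNMT1 and seeing whether the sensitivity fades.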